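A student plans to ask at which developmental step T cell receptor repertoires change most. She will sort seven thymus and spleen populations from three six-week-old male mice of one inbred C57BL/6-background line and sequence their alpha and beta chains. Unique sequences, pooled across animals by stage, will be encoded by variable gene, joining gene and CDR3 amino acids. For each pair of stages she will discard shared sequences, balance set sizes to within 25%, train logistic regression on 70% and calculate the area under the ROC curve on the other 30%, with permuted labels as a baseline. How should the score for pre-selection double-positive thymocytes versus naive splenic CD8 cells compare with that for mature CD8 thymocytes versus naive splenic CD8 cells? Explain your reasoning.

The score depends on how much receptor-dependent filtering separates two populations. Pre-selection double-positive cells largely reflect recombination. Becoming a naive CD8 cell requires positive selection on MHC class I and survival of negative selection, which shift variable gene usage and CDR3 composition. Mature CD8 thymocytes have already passed these filters, and export and early peripheral survival add comparatively little.

Besides stage, the sequences differ in their animal of origin. To blur the comparison, variation between mice would have to rival the effect of selection. These animals share age, sex, MHC and receptor loci, and the same three contribute to every pool. Individual differences should therefore be small and largely cancel, while counting unique sequences limits the influence of private clonal expansions.

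Discarding shared sequences cancels less exactly. If one population is sampled more deeply, the shallower set loses a larger fraction of its common, easily generated sequences. Balancing sizes afterwards does not undo this, and permuted labels would not reveal it. However, reversing the ranking would require an artefact concentrated in the mature pair and stronger than thymic selection itself. Most sequences in these diverse samples should be unshared, so a small shift is more likely. Removing the overlap also leaves the broad selection preferences present in the remaining sequences.

Pre-selection double-positive versus naive splenic CD8 cells should therefore give the higher score. As rough estimates, its area under the curve might be 0.6 to 0.75, against 0.5 to 0.55 for mature CD8 thymocytes versus splenic CD8 cells and 0.5 for permuted labels. Even the higher score should be far from perfect, because a single chain only partly determines a cell's fate and the pre-selection pool includes receptors that will succeed. This pattern would place most of the change at thymic selection, with little after export.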